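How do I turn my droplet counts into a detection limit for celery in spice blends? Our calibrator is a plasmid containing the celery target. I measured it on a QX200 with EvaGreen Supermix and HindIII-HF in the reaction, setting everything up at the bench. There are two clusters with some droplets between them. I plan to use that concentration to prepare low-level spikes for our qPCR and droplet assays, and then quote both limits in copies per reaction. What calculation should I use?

Your concentration comes from the fraction of droplets that amplify well enough to cross a threshold. Supercoiled plasmid can amplify poorly, giving intermediate droplets and low counts, and HindIII-HF may leave it mostly uncut in that mix at room temperature. Your spikes would then contain more copies than you think, flattering your sensitivity. Settle this first.

1. Confirm that the enzyme cuts the plasmid outside every amplicon.
2. Assemble 22 µL test reactions with 1× supermix, 5.5 U of enzyme and roughly 140 ng of plasmid.
3. Incubate them in parallel for 15 minutes at room temperature and at 37 °C. Prepare an uncut control and a digest in the enzyme's own buffer too.
4. Run an agarose gel. A single cut moves the fast supercoiled band to its full linear length.
5. Pick a condition resembling the digested control. For HindIII-HF, start with 15 minutes at 37 °C before making droplets. Failing that, digest separately and dilute into the mix, or change enzymes. ScaI-HF can cut at room temperature, although some circles may remain.
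6. Make sure that warming adds no positives to blanks, then remeasure the calibrator at your normal dilution beside a predigested aliquot.

This behaviour is documented only narrowly, and the size of the bias is unknown, so let your own gel decide.

Use diluted standards within four days, or remeasure the stock fluorometrically and dilute afresh. Dilute plasmid frozen in ordinary tubes can lose most of its measurable copies over several weeks, and digestion will not restore them.

Now run about 60 droplet blanks containing celery-free background DNA. Sort the n results in ascending order and take rank 0.95n + 0.5 as the limit of blank. Add 1.65 times the pooled standard deviation of low-level replicates for the approximate detection limit, and recheck with each supermix lot. For qPCR, use the corrected spikes to find the level detected in 95% of replicates.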